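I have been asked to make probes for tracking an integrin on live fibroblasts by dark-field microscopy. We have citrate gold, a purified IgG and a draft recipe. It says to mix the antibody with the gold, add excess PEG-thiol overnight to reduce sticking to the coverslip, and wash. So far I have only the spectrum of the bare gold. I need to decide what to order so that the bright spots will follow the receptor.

That overnight step could leave me tracking gold with no detectable antibody. Excess thiol probably displaces adsorbed IgG, even IgG added first and below saturation. I will order 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate and react it with the IgG at 2.5:1, pH 8.6, overnight at 4 °C, before adding gold. With that sulfur anchor, roughly half should stay. Labs disagree about the loss, so I will prepare linked and unmodified versions, strip the washed particles with DTT and hot SDS, and compare them on a gel before imaging.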